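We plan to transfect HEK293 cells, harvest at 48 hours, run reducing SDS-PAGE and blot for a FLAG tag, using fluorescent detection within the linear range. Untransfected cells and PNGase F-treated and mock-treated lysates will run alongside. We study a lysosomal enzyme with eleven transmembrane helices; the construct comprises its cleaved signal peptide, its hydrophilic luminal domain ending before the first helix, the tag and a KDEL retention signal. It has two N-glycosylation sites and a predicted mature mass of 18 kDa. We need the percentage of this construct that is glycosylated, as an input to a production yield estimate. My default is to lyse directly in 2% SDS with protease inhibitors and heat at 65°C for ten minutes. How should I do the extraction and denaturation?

My first concern is heat, because proteins with eleven transmembrane helices often aggregate in hot SDS. But this construct ends before the first helix and loses its signal peptide, so I am really extracting a small, hydrophilic protein from the ER lumen. The parent enzyme gives me no reason to use special detergents or a lower temperature.

Could extraction favor one form? Unglycosylated molecules may misfold and be lost to the pellet in a mild detergent, inflating the glycosylated percentage. Direct lysis in 2% SDS at 65°C should recover both forms, and the reducing sample buffer will break disulfide-linked aggregates. Rapid denaturation with inhibitors also leaves little opportunity for proteolysis.

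Next I need the forms to separate. Each N-glycan adds roughly 2 to 3 kDa, so I expect bands near 18, 20 to 21, and 22 to 24 kDa, which a 15% gel can resolve. An uncleaved signal peptide could mimic one glycan, but that band would not shift with PNGase F relative to the mock. Untransfected cells identify background bands, and linear detection of the same denatured tag makes the intensities comparable.

The digest itself is vulnerable, since SDS inactivates PNGase F. That matters for assigning bands, but I can handle it in the digest aliquots without changing the lysis.

Finally, does the lysate represent the product? KDEL retrieval can saturate during overexpression, letting some glycosylated protein escape into the medium. However, the construct is designed to be retained and the cells are what is harvested, so the cellular pool at 48 hours is the relevant one for the yield estimate.

I would therefore keep the default: lyse directly in 2% SDS with protease inhibitors, heat at 65°C for ten minutes and run in reducing sample buffer. For the PNGase F and mock aliquots, I would dilute the SDS to 0.5% or less and add NP-40 to 1% before digestion. The percentage glycosylated is then the summed signal of the PNGase-sensitive bands divided by the total construct signal in the undigested lane, multiplied by 100.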